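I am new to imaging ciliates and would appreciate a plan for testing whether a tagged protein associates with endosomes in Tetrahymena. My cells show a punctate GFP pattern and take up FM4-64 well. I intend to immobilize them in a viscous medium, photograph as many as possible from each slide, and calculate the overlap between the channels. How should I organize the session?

Plan on many short-lived slides, and examine each cell before accepting it. Immobilized Tetrahymena may acquire apparent multivesicular phagosomes, whose FM4-64 is easily mistaken for endosomal signal. They become more frequent as a slide sits, particularly with polyethylene oxide, so exhausting each slide could distort your answer.

1. Watch a trial mount for stained bodies the size of phagosomes with little vesicles inside. Ordinary food vacuoles and posterior endosome clusters do not count. Decide on rejection criteria and a time limit per slide.

2. Turn off the GFP display and search each candidate's full depth in the dye channel. Capture only cells with few or none of the bodies, whatever your mounting medium. This is the essential step.

3. Record both colors together in one confocal plane and threshold them independently. For each color, divide its total intensity in the shared area by its total in its own thresholded area.

4. Graph overlap and the proportion rejected against minutes since mounting. The size of the bias has not been established, so check any trend using new and aged mounts matched for time since labeling.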